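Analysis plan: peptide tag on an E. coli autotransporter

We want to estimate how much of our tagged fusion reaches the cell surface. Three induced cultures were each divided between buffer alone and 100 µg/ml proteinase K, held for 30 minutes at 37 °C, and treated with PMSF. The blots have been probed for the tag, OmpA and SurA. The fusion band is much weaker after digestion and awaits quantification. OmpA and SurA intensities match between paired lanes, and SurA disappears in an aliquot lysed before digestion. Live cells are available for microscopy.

We will read the fraction of fusion lost directly as the fraction exposed.

That reading fails when a fusion weakens the envelope enough for internal protein to be digested. OmpA can survive such damage almost untouched, so its stability would not settle the matter. Here, however, soluble periplasmic SurA is fully retained in the expressing cells, although the enzyme destroys it when given access. The periplasm stayed protected, and no leakage correction is needed.

1. We will quantify background-subtracted bands from unsaturated images, comparing equal cell equivalents.
2. For each culture, we will calculate F as the digested fusion signal divided by the buffer-only signal. The corresponding OmpA and SurA ratios will be tabulated alongside it to document envelope integrity.
3. We will calculate the accessible fraction as 1 − F and report all three values, their mean and their spread. Loss clearly greater than replicate variation will count as support for exposure.
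4. We will confirm the location by anti-tag immunofluorescence on unpermeabilized cells, including one control known to display the tag and another that keeps it in the periplasm. If our fusion fails to stain, we will report the disagreement and consider whether its epitope is hidden.
5. We will examine the same cultures by phase contrast and record any elongation, since stressed cells can still give normal growth curves.

The estimate will be given in round terms because densitometry is semi-quantitative. Any exposed copies that resist cleavage will be counted as protected, which would make the estimate too low. The result also covers only cell-associated fusion, so any statement about released material will require analysis of the medium.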